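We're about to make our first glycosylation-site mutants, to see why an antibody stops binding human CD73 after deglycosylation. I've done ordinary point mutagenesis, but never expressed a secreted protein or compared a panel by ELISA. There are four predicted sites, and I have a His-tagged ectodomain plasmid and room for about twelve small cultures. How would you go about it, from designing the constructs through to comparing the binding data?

I'd knock out each site in two ways and compare the proteins by capture ELISA. Losing binding with both substitutions implicates the glycan rather than the amino acid.

- Make four Asn-to-Gln mutants, four Ser/Thr-to-Ala mutants at the third sequon position, and one quadruple mutant. Two wild-type cultures and a mock bring you to twelve. Confirm that the plasmid has a signal peptide and lacks the GPI signal.
- Transfect HEK293T in six-well plates with about 2 µg DNA and 6 µg PEI per well. Change to low-serum medium the next morning and harvest on day four.
- Blot supernatants and cells with anti-His. Small downward shifts support site occupancy, while retention in cells suggests misfolding, especially likely for the quadruple.
- Coat anti-His at 2 µg/mL, block, and capture supernatants at matched CD73 levels. Titrate your antibody threefold from 10 µg/mL in duplicate, using a secondary that ignores the capture antibody.
- Run a noncompeting, conformation-sensitive CD73 antibody alongside. Compare EC50 and plateau with wild type, relative to that control, and repeat hits from fresh transfections.

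Selective loss suggests a glycan supports the epitope, whereas losing both antibodies suggests misfolding. If no single site matters, try pairs.

Before cloning, test a mock digest without enzyme, since denaturation alone could explain your result. PNGase F also converts Asn to Asp, so test that substitution if every mutant binds.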